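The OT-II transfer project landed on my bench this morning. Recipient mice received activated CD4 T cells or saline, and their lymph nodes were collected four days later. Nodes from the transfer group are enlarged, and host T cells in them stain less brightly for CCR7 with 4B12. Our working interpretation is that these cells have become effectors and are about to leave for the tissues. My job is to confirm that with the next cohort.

Plots like these can arise when cells make less CCR7, pull it inside, or carry it on the surface with chemokine attached. Bound CCL19 interferes with 4B12, and the transfer could have raised CCL19 in the nodes. Our supposed departing effectors might actually be receiving a strong signal to stay. Repeating the same stain won't distinguish these possibilities, so I need paired aliquots with and without ligand stripped off.

The evidence for this rests on one model, and other labs don't all agree. I'll start by loading control cells with CCL19 on ice to see whether they dim in my hands. Then I'll try acid for about 15–60 seconds and keep the briefest exposure that recovers staining without harming viability, lineage markers or the CCR7 signal of unloaded cells.

On the day, everything stays cold, including the stain if it is bright enough. A warm rest would allow both ligand release and recycling, and I couldn't separate them. Every mouse, saline controls included, supplies an acid aliquot and a mock aliquot, each with its own fluorescence-minus-one tube. Before any antibody goes in, I'll resuspend the acid aliquot in ice-cold 0.2 M acetic acid plus 0.5 M NaCl. When the timer ends, I'll flood it with cold buffered medium and wash twice. All aliquots then get the same panel and viability dye.

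For matched host subsets, I'll record the background-subtracted median, S, under both conditions and use 1 − S(mock)/S(acid) as a rough masked fraction per mouse. The decisive test is whether stripping changes the group difference. Transfer samples rising to the washed saline level would fit occupancy. Saline samples sinking would suggest acid damage. Any leftover gap sends me to permeabilized staining and mRNA, since internalization or reduced synthesis could accompany masking.

I'll also measure node CCL19 and count cells in nodes and target tissue, because occupancy alone won't establish retention.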